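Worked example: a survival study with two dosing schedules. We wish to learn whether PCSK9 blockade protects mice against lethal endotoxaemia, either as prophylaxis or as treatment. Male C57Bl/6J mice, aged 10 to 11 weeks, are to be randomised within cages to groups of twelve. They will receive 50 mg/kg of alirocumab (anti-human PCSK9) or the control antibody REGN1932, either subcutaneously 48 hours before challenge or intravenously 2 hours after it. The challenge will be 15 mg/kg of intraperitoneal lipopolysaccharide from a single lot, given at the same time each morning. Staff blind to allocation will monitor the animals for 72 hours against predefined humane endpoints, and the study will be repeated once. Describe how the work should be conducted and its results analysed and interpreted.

A survival comparison is informative only if the antibody engages its target. Alirocumab was raised against human PCSK9, so weak blockade in mice could produce a false negative. However, it cross-reacts with mouse PCSK9, and 50 mg/kg should give roughly micromolar plasma concentrations against a nanomolar target. Affinity would have to be far poorer than it is for this to matter. Forty-eight hours allows subcutaneous absorption and a rise in hepatic LDL receptors, while antibodies against the human IgG would arise too late to interfere.

The injections also deliver excipients, Fc domains and possibly trace endotoxin, which could induce tolerance when given two days before challenge. Each mouse receives roughly 1.25 mg of antibody, so material below 1 endotoxin unit per mg would contribute around 0.1 ng, far below usual tolerising doses. Fc, fluid and handling effects are shared with the control antibody, provided that formulation and volume match within each schedule.

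The design can proceed as planned. Lipopolysaccharide should be mixed thoroughly, dosed by weight and confirmed to cause substantial but incomplete mortality. Warmth, access to food and water, and frequent checks, including overnight, should be uniform. Humane-endpoint euthanasia counts as an event, and survivors are censored at 72 hours. Cholesterol or hepatic LDL receptor measurements in unchallenged satellite mice can document target engagement. Each alirocumab group should be compared with its own route-matched control using Kaplan–Meier curves and a log-rank test stratified by experiment, with a Cox hazard ratio and confidence interval that account for cage, and allowance for the two comparisons.

Reproducibly better survival would support protection under that schedule. Overlapping curves would argue against a large benefit, although 24 mice per arm cannot exclude a modest one, and should not be blamed on species mismatch. Benefit from prophylaxis alone would be plausible because receptor upregulation takes time. The conclusions apply to endotoxaemia in male mice and do not establish efficacy in bacterial sepsis.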